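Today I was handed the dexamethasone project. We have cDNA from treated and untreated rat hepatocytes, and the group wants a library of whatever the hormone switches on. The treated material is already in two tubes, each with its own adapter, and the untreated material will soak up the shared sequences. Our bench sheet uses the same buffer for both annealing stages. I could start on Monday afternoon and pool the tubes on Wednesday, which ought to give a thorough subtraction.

Monday to Wednesday is about 45 hours, so what will be left to react? Abundant single strands decline to around 1/(kt), with k the reassociation constant and t the time. By Wednesday they will barely be finding each other, and pooling will not concentrate them. Yet only duplexes formed after pooling can carry both adapters and amplify exponentially. Following the sheet could give me an empty lane.

I therefore need more polyethylene glycol (PEG) at pooling. Each 5 µl tube will start with 10 ng of treated cDNA, 600 ng of untreated cDNA and 5% PEG, denatured and held at 68 °C. On Wednesday I will merge them without remelting and add 2.5 µl of 55% PEG, reaching 15%. After another day come dilution, end filling and nested PCR.

If I cannot get the stock made, I will pool at 8 hours and settle for less enrichment. The danger point, around 18 hours, is poorly established, so I will also run short and long pilots with and without the addition.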